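Measuring stained fruit fly brains is supposed to tell males from females. I've been reading why the standard anatomical compartments undersell the method. The most strongly male-enlarged regions don't respect those boundaries, so their difference is blended with ordinary tissue. Once the informative regions are mapped, sexing can be nearly perfect.

What I take from this is that a convenient unit of measurement may enclose things that behave quite differently.

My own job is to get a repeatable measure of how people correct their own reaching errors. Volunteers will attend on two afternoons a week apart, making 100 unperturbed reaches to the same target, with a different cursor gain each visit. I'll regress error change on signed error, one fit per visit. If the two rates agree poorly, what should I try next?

A visit is my convenient unit, and fitting it whole could blur the behaviour I want. Settled reaching is my informative region, while the opening trials, spent acquiring that day's gain, are the surrounding tissue. They do more than dilute, because their large, same-signed errors dominate the slope and lower the rate. A good first guess one week and a bad one the next could make me discard a stable trait as unreliable.

The fly regions can be mapped once and reused. Learning time varies, so I should find my boundary afresh for every person and visit.

I'll refit using the steady state alone. That means computing a robust mean for the final ten errors, stepping the start backward through the series, and choosing whichever window gives the tightest 95% confidence interval. If its errors are level near zero, I'll run the robust regression there, with an intercept, and reassess agreement using those rates.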